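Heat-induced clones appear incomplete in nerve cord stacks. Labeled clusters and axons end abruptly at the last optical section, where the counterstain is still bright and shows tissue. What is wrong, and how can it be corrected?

The z-stack most likely stops before the tissue does. Bright counterstain in the last section shows that you are still inside the cord with usable signal, so the clones are probably intact and continue beyond the imaged range.

1. Put the same specimen back on the microscope and focus past the old endpoint. If more labeled cells and axons appear, you have confirmed the cause.

2. Reset both limits using the counterstain, going about 5 µm beyond the dorsal and ventral surfaces. A nuclear or general stain is best for this, because a neuropil marker ends before the cell body layer does. Check the clone channel too, since motor axons leave the cord.

3. Check the limits across the whole field and reset them for each specimen, as cords vary in thickness and rarely lie flat. Make sure a saved protocol isn't imposing a fixed number of slices.

4. Keep the step at about 0.5 to 1 µm for counting cells, or 0.3 to 0.5 µm for tracing axons with a high-aperture objective. If the longer stack takes too much time, crop the field or reduce averaging.

If you can't focus any deeper, you have probably reached the piezo's travel limit or the objective's working distance. For the former, recenter its range or use the main focus drive. For the latter, remount the cord directly against the coverslip with less medium, or use an objective with a longer working distance. Mounting between two coverslips also lets you image from both sides.

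If the original acquisition did cover the whole cord, compare the slice count in the raw file with your working copy, in case the export dropped sections.

Reimage the affected slides if you still have them, and otherwise exclude clones touching the stack boundary from cell counts and projection measurements. Before removing each new slide, check an orthogonal view for empty space above and below the cord.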